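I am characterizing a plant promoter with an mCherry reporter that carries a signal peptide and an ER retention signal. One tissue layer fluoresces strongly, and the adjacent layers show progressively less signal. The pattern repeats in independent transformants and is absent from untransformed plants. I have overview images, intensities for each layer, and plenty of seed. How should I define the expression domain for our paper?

A quick threshold above background could make the domain too wide and report a transcriptional gradient that does not exist. Protein in the ER lumen generally stays in its cell, but some of your product may never enter the ER. Free mCherry is about 27 kDa and moves readily through plasmodesmata. Your transformants share the construct, so they would share the halo, and untransformed plants test only autofluorescence.

The deciding evidence is where the signal lies within the dim cells.

1. Take thin confocal sections through their nuclei at high magnification. Set the exposure for the dim cells, even if the bright layer saturates, and image that layer separately.
2. Score each layer. ER signal forms a network and a ring around a dark nucleus, whereas free protein fills the nucleus and cytoplasm. Haze that runs across cell boundaries suggests optical spillover.
3. Plot intensity against distance from the bright layer. Declining nuclear and cytoplasmic signal points to movement. The slope alone cannot separate movement from graded transcription.
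4. Include only cells with clear ER signal in the domain, allowing for protein inherited through division. Describe cells with only free signal as probably receiving mobile protein, and state that weak expression remains possible.
5. Test the boundary with the same promoter driving ER-targeted CFP, ER-targeted YFP or a bulky tandem fluorophore. A halo that disappears at comparable sensitivity was probably an artifact. RNA in situ hybridization gives an independent check.

There is no established intensity cutoff or correction factor. The evidence comes from Arabidopsis roots, and the halo may be negligible with weak promoters or symplastically isolated cells, so inspect your own material. An internal start codon that skips the signal peptide is one possible cause, but removing it is an unproven fix. For future boundary mapping, choose one of the alternative reporters.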